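Seeing one pulse of Etv2 activate a blood vessel reporter in zebrafish muscle, you might conclude that four would convert more cells. They leave essentially none, and damage normal vessels, possibly because lasting exposure is lethal. A necessary input can become counterproductive in quantity.

**Exercise**

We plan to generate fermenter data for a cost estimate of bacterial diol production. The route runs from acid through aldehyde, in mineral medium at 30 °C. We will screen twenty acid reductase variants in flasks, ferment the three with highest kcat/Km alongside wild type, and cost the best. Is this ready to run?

**Solution**

The shortlist samples only the strongest input, so any decline from a gentler optimum would go unseen. Catalytic efficiency matches pulse number, and aldehyde exposure is the probable counterpart of lingering Etv2. If fast variants poison their hosts, attainable titer will be underestimated and the process judged too expensive.

Revise the shortlist first. A far less efficient reductase can look average in flasks and still lead in the fermenter, although this is no general rule. Use flasks only to reject poor growth or clearly low titer, without counting residual acid against anything. Arrange the survivors by kinetics, and ferment the slowest, the best flask producer and one covering the widest gap, with wild type as control.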